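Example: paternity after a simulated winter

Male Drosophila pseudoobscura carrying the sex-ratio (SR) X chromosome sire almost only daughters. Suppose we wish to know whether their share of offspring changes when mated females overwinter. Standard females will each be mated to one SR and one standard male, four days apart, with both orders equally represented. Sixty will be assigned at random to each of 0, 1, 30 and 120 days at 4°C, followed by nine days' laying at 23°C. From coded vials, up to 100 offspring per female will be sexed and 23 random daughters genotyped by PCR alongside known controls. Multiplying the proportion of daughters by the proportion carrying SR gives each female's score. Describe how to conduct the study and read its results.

Use virgin females, confirm both matings, and balance mating order within each cold treatment. After chilling, transfer each female regularly to fresh food to avoid larval crowding, and record survival and brood size. Because SR males sire almost no sons, the fraction of all offspring that are SR-carrying daughters estimates their paternity. A brood with 75% daughters, two-thirds of them carrying SR, scores 0.50.

Long chilling may reduce brood size, so could smaller broods distort the comparison? A small random sample makes a female's score noisier, but does not push it consistently up or down. With 100 offspring sexed and 23 daughters genotyped, sampling error is roughly 0.08 per female. Even for a brood of 20, with every daughter typed, it is only about 0.11. Averaged over sixty females, either contributes roughly 0.01 to 0.015, and little more if some fail to breed. Unequal broods therefore cost a little precision without creating a treatment difference.

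Analyse the scores with the female as the replicate, including cold duration, mating order and their interaction, and report means with confidence intervals. The one-day group separates brief chilling from prolonged storage. A decline at 30 and 120 days relative to both 0 and 1 day means that overwintering reduces the SR male's share, and a rise means that it increases it. Similar means with narrow intervals mean that his share survives the winter essentially unchanged.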